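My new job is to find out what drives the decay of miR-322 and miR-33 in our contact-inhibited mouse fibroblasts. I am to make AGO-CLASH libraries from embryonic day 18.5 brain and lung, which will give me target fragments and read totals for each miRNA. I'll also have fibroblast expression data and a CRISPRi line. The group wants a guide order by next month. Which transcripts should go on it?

I should choose on pairing, conservation and 3′ energy, and let sites with few reads compete. Sorting by total is tempting, but among conserved, well-paired embryonic sites it says little about which will degrade a miRNA in fibroblasts.

First I need biotinylated probes for both miRNAs, to get many more of their chimeras. From those I'll take sites in UTRs or noncoding RNAs that match the seed perfectly. After the seed I can tolerate up to seven mismatches in a row, and I need an unbroken run of at least six pairs within the miRNA's last 13 bases. Vertebrate phyloP has to exceed zero for both paired stretches.

Then I'll compute each site's minimum free energy with just the miRNA's 3′ region. Skipping anything our cells don't express, the three most negative per miRNA give me six candidates. I can't claim this beats other rankings, and it would miss the sort of trigger seen in flies that barely pairs at the 3′ end.

Other groups' results on counts are mixed, so I'll see where Cyrano, for miR-7, and other known triggers active in our cells land on both measures, filtered and unfiltered. I'd better add probes for their miRNAs. The filters were modeled on such triggers, so passing them proves little. If counts find the controls, I'll weigh counts too while keeping rare, well-paired sites. If energy alone does, I'll stay with it. If both fail, I'll reexamine depth, cell type and filters.

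A hit means two guides each lift the miRNA without lifting the passenger strand. For hits, I'll cut out roughly 100–300 base pairs around the site and compare cells with and without ZSWIM8. Losing the main trigger should give more miRNA and a smaller ZSWIM8 effect. Leftover degradation calls for combined deletions, since one trigger can conceal another.

I'll warn the group that all six could fail, and order the probes today.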